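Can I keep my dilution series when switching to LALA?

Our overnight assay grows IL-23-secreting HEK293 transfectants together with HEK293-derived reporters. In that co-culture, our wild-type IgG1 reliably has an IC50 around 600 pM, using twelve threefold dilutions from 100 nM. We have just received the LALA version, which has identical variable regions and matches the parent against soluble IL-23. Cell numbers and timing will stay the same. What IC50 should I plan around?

Keep your series and plan around 600 pM.

The time to worry about this switch is when the producers carry CD64, as IFNγ-primed THP-1 cells do. Wild-type IgG1 can then dock on them and catch cytokine as it emerges. That appears to offset the difficulty of neutralizing continuous local secretion, so the parent stays near its soluble IC50 while LALA needs something like ten times more.

Your producers and reporters are both HEK293 cells, which lack CD64. The parent has no docking advantage for the mutations to remove. Also, your 600 pM was measured in the co-culture itself, so it already includes whatever difficulty ongoing secretion adds. Multiplying it by ten would count that twice.

Put parent and variant on the same plate, with antibody-free and reporter-only controls. Your series runs down to about 0.6 pM and should cover both plateaus. Fit four-parameter curves and compare mean log IC50s across independent runs. Should the new batch look much weaker, check its concentration and aggregation before blaming the Fc.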